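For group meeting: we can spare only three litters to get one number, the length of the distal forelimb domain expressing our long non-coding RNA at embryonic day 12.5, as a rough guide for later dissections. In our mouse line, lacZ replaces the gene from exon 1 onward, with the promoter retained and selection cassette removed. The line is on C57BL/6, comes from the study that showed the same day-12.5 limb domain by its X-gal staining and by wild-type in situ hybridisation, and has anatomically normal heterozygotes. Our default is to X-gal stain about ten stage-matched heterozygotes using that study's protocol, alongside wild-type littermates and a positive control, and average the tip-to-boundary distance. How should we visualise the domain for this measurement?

The distance you want belongs to the RNA, while the one you will measure belongs to a blue precipitate, so the question is whether the boundary could move between the two.

It could first move at transcription. Replacing the gene from exon 1 onward might remove internal regulatory elements, or disrupt feedback by the RNA on its own locus, even with the promoter retained and the cassette gone. It could move again at the protein stage, because β-galactosidase can outlast the RNA and mark cells that have stopped expressing it, which would stretch a distal domain proximally as the limb grows. However, X-gal staining in this line has already matched wild-type in situ hybridisation in the same tissue on the same day. Either effect, if large enough to spoil a rough dissection guide, should have appeared in that comparison.

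Losing one copy might also alter the limb itself, so that the right pattern gave the wrong length. The anatomically normal heterozygotes, together with the matching domain, answer that concern.

The enzyme then has to become visible colour. The product is insoluble and deposits close to where it forms, so it will not spread appreciably on the scale of a dissection. Fixation, substrate penetration and development time can shift an apparent edge, but you are using the protocol that produced the agreement. Your wild-type littermates will reveal endogenous activity, and your positive control will reveal a failed stain.

Finally, the colour becomes a length. Limbs grow quickly at this age, which your stage matching addresses. Fixation may shrink them somewhat, but even a 10% change in a domain of, say, half a millimetre would be only 50 micrometres, comparable to the precision of a hand cut. Three litters of seven or so from heterozygote-by-wild-type matings should supply about ten heterozygotes, and a few fewer would still give a useful mean. Adding in situ hybridisation would spend scarce embryos repeating a comparison that has already been made for this line.

Go ahead with X-gal staining of the heterozygotes as planned, and use the average tip-to-boundary distance as your dissection guide.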